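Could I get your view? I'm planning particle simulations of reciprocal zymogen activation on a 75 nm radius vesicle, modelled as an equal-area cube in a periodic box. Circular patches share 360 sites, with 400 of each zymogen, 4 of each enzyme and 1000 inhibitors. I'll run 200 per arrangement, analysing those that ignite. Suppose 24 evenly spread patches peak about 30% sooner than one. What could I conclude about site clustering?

The first question is whether the cube could produce the difference. A sphere of radius 75 nm has an area of about 70,700 nm², giving a cube with sides of about 109 nm. Diffusive capture by such a cube is equivalent to that by a sphere of roughly 72 nm radius, only 4 to 5% below the real vesicle. Flux does concentrate at edges and corners, so dispersed patches could gain somewhat over one centred on a face. However, that enhancement is strongest on a fully absorbing body and is weaker for small patches set within otherwise reflecting faces. By comparison, dividing a fixed area into 24 discs increases their combined radius about fivefold, raising diffusion-limited capture severalfold even after competition between patches. Shape could shift the percentage, but is unlikely to account for the effect.

The second question is whether analysing only ignited runs selects a misleading subset. With eight starting enzymes and 1000 inhibitors, some runs may die out, and the survivors will tend to be those with early captures. To manufacture the result, the dispersed arrangement would have to fail much more often, leaving only its fastest runs. Dispersed patches should instead intercept enzymes sooner, and 15 sites per patch still leave room for both reaction partners. Selection is therefore more likely to flatter the single patch, and the ignition fractions from the 200 runs will show this directly.

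The supported conclusion is that, in this model and at fixed site number, spreading sites over 24 patches shortens the time to peak by about 30% among runs that ignite, most plausibly because one large cluster competes with itself for diffusing reactants. The direction should carry over to a spherical vesicle, while the exact figure depends on the rates and patch sizes chosen. The ignition fraction should be reported alongside each time.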